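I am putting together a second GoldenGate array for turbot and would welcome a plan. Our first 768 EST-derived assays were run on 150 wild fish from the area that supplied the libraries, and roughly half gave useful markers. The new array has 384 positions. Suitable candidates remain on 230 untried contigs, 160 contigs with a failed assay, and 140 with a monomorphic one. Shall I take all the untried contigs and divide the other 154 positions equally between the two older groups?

An equal split would overrate the monomorphic contigs and probably cost you about a dozen markers. Their remaining candidates may rest on the same misleading reads as before, so expect only about one marker per three assays. Failure usually seems to be local, leaving those contigs near the untried yield of one in two.

Take the 230 untried contigs and 154 failed ones, avoiding the earlier oligo sites. That should give around 190 markers. These ratios are provisional, so compare success and polymorphism between groups after the run.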